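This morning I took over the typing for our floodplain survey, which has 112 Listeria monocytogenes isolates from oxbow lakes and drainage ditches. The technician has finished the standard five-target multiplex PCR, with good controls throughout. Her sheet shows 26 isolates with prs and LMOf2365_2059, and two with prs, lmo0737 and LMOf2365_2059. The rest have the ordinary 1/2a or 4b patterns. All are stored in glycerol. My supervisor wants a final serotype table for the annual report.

Twenty-six surface-water isolates with only prs and LMOf2365_2059 are twenty-six that I cannot yet call 1/2b. The profile also belongs to 4b strains of sequence type (ST) 782, which lack LMOf2365_1900, and to 1/2a strains, including some ST1055, that lost lmo0737 and gained LMOf2365_2059. Their bands truthfully show their genes, so repeating the PCR would teach me nothing.

First, I will record profile, serotype and supporting method separately, marking the 26 provisional.

Second, I will check the purity of the two three-band cultures. That dual profile can be real and points towards 1/2a, although the evidence is limited. With LMOf2365_1900 as well, it would have indicated the 4b variant IVb-v1.

Third, and most importantly, I will sequence all 28 and cluster them with references of known serotype by core-genome multilocus sequence typing (MLST), ignoring the automatic PCR-serogroup call. True 1/2b falls in lineage I and 1/2a in lineage II. Since ST782 is lineage I too, I need the clone as well.

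If sequencing falls through, I will order full serology on live cultures, where O antigens distinguish 4b from 1/2b and H antigens distinguish 1/2a from 1/2b. If we can afford neither, I will screen with seven-locus MLST or extra lineage-specific and 4b-specific targets, remembering that those markers can move too. Anything unverified will appear as "PCR profile IIb, serotype unconfirmed," or as an unconfirmed dual profile.

Fourth, where results conflict, I will trust serology or core-genome placement over the bands. I will inspect each missing marker's flanking genes to tell true loss from an assembly gap, and I will not assume that all members of an ST share one pattern.

Finally, I will divide the number of IIb isolates reassigned by the number independently checked. The key works for most common clones, but how often it fails in nature is unknown, so the report needs our own figure.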